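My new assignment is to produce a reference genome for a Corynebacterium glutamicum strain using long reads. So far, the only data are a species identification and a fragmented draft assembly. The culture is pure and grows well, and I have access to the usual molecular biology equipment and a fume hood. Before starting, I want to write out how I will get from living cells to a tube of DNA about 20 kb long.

I should lyse the cells with Zymolyase in a three-detergent buffer containing DTT, first at 50°C and then at 37°C. Breaking the envelope by force would probably cut the DNA down to 2–8 kb, and detergent by itself can leave it trapped however long I wait. Zymolyase is known for attacking yeast β-1,3-glucan, which this bacterium does not have, but the commercial powder carries protease as well. I therefore cannot assume a pure glucanase would do.

1. I will grow 25 ml in LB overnight to saturation and collect the cells for 5 minutes at 4,000 × g.
2. I will take them up in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, including 30 units (0.3 mg) of Zymolyase 100T. Lysozyme and proteinase K are unnecessary.
3. I will warm the suspension to 50°C for 30 minutes. This is intended to get the protease working, so I won't lower it to match yeast protocols.
4. I will move it to 37°C for 3 hours, tipping it occasionally. Thickening will tell me that long DNA is coming out.
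5. In the hood, I will extract with phenol:chloroform:isoamyl alcohol, then precipitate with isopropanol. All mixing will be by inversion, and all transfers will use wide-bore tips.
6. I will quantify by fluorometry, having no benchmark yield to go by, and size the DNA on a pulsed-field or low-percentage gel. Smearing under 10 kb would point to shearing or degradation. A runny lysate with little DNA would point to unopened cells.

The recipe is only lightly validated, and the protease explanation remains a hypothesis. I will keep every ingredient and run a second tube lacking Zymolyase to check its contribution. I also won't promise 20 kb reads, since reads can be much shorter than the input.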